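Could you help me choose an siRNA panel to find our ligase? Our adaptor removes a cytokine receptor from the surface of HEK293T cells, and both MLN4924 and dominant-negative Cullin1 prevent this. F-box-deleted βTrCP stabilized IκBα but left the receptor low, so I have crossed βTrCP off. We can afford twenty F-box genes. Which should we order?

Hold the order, because your panel may omit the answer. That construct can protect one substrate yet miss another βTrCP-dependent target at every dose you try. How often this happens is unknown, so settle it genetically first.

Disrupt βTrCP1 and βTrCP2 together by CRISPR, since they overlap in function, and sequence every allele. Then make two stable lines, each restoring one paralog. Your adaptor may favor one, as HIV-1 Vpu favors βTrCP2.

In each line, divide surface receptor without adaptor by surface receptor with it. Use several receptor amounts, alongside a known dependent target and an insensitive one. A ratio that drops toward one in the knockout and recovers with either paralog shows that βTrCP is required.

Run a ligase-binding mutant of the adaptor too, if you have one. Its difference from wild type should disappear in the knockout and return with add-back, although a lingering difference could reflect other lost binding partners.

Order the panel if the verified knockout rescues the dependent control while your receptor still goes down.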